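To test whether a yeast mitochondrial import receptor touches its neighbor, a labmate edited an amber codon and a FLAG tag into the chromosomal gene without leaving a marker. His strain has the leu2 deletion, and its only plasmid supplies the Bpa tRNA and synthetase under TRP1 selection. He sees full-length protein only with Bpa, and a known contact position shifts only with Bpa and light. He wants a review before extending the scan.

Most people would simply move on to more positions, and that is right here. A backbone repair comes first when a plasmid's LEU2 fragment brings along the neighboring leucine tRNA gene. In pESC-LEU, that gene starts 463 nucleotides upstream of LEU2, reportedly hampers Bpa incorporation and is disabled by an HpaI–SfoI deletion. His target is chromosomal and his sole plasmid uses TRP1, so no LEU2 fragment supplies extra copies. His controls already support incorporation and cross-linking. He should extend the scan as planned, keeping those controls alongside each batch.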